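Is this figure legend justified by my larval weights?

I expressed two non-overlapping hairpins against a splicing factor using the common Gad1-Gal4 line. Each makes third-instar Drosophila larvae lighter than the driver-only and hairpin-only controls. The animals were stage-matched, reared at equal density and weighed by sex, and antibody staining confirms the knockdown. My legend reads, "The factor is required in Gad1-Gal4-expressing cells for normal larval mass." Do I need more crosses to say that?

Your driver is Gad1-Gal4, whose commonly used version does not label the larval insulin-producing cells, and your legend claims only the cells it expresses in. You can keep the sentence without further crosses.

Extra work becomes necessary when someone gets a similar size change with VGAT-Gal4 and treats the pair as proof of a GABAergic requirement. Those lines cover different larval neurons, with only partial GABA overlap in each, and VGAT-Gal4 also takes in the growth-regulating insulin-producing cells. The same phenotype can thus come from different places. That person needs an Ilp2-Gal4 knockdown and a VGAT-Gal4 cross with those cells protected by Ilp2-LexA and LexAop-Gal80, however normal their insulin signalling looks.

In your animals, that protection would block Gal4 in cells that already lack it. Your independent hairpins address off-target effects, and your parental controls address effects of the insertions themselves. Plot each sex against its controls and identify the exact stock in the methods. Keep the same wording in your abstract, since "GABAergic neurons" would be a stronger claim needing intersectional evidence.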